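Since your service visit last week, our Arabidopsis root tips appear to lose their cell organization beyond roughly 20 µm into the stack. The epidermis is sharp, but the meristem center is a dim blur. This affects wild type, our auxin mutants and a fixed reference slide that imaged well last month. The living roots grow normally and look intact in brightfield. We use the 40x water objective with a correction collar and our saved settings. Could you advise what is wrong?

The most likely cause is that the correction collar was moved during the service. A wrong setting produces spherical aberration, which dims and blurs the deeper image, and saved settings will not restore a manual collar. Since your fixed reference slide is also affected, the problem is in the imaging and your roots are very likely fine.

Please set the collar to your coverslip thickness, normally 0.17 mm for No. 1.5, using the correct temperature scale if there is one. With fresh immersion water, focus about 30 to 40 µm into the reference sample. Turn the collar in small steps, refocusing each time, until the image is brightest and sharpest. If it now matches last month's stack, you have the answer. Repeat the adjustment on a live root, whose optimum may differ, and record both positions.

If that does not help, check the immersion next. Oil left on the lens or a bubble in the water can cause similar blur. Clean the front lens and coverslip with lens tissue and the approved cleaner, then apply fresh distilled water. Also check that the stage insert is seated flat, because water objectives are sensitive to coverslip tilt.

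The next possibility is that the service changed how your settings load. Compare the metadata of an old and a new stack, checking that the pinhole is near 1 Airy unit and that any laser or gain compensation with depth is still enabled. An open pinhole adds haze, while lost compensation makes deep slices dim without really blurring them. Avoid raising the laser power to compensate, as it will only bleach the sample.

If the problem remains, image the reference slide with another objective. A normal result points to the 40x itself, while poor images with both suggest pinhole or beam alignment, which needs a return visit. In that case, send us the before and after stacks as raw files, and hold off on quantitative comparisons until it is corrected.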